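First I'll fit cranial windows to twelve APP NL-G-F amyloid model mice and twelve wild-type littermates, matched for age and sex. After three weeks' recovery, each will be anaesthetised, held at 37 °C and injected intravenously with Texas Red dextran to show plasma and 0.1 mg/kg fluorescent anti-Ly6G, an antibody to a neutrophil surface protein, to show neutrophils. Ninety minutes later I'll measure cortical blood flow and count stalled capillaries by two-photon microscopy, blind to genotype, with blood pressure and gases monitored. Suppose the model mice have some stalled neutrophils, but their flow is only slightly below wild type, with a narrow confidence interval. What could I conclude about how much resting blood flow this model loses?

A narrow interval tells us that we measured flow precisely in the prepared animal, so we need to consider whether preparation changed the gap between genotypes. The window can cause inflammation, but three weeks of recovery and identical surgery make that a modest concern. Dextran at tracer doses should barely alter viscosity, and both groups receive it.

Anaesthesia is harder to dismiss. It changes vascular tone and metabolic demand even when pressure and gases are normal, and amyloid-bearing vessels may respond differently. That could move the gap either way and limits what we can say about awake mice.

The antibody worries me more, because anti-Ly6G can interfere with neutrophil adhesion and, at higher doses, deplete the cells. Is our dose too small to matter? A 25 g mouse receives 2.5 micrograms, which at 150 kDa is about ten trillion molecules. A few million circulating neutrophils, allowing a generous million sites each, offer only a few trillion sites. Marrow will absorb some antibody, but we cannot assume that occupancy is low, and ninety minutes leaves time for it to act. Occupancy does not prove a functional effect, though it makes one plausible.

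If adherent neutrophils plug more capillaries in the model, loosening them would raise flow mainly in those mice, since wild types have few plugs to lose. Identical dosing would then shrink the very difference we want, though some labs find this rise in flow after anti-Ly6G and others do not. Seeing some stalled neutrophils would not reassure us, because they could be the remainder of a larger population.

We could therefore conclude only that the deficit is small under anaesthesia after anti-Ly6G. The untreated model might lose considerably more, and I consider that a real risk, though far from certain at this dose. I would measure flow and stalls with dextran alone first, then repeat in the same vessels ninety minutes after antibody or an isotype control. If we want to claim resting flow, we should also take an antibody-free baseline in awake, habituated animals.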